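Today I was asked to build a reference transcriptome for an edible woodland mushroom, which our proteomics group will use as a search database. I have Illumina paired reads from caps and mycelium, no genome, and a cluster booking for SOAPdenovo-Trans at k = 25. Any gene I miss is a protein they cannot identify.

My instinct is to trim gently, which would help slightly with Trinity or Trans-ABySS. With this assembler at k = 25, though, it could halve my BUSCO recovery. I'll use Rcorrector, then have Trimmomatic clip adapters and apply SLIDINGWINDOW:4:15 and MINLEN:30. If that costs close to a quarter of the reads, so be it. I'll also try k = 21 and multiple k-mers, which can equal or outdo Trinity on strictly filtered data. I can't assume that holds for mushrooms, so I'll run Trinity alongside and compare completeness.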